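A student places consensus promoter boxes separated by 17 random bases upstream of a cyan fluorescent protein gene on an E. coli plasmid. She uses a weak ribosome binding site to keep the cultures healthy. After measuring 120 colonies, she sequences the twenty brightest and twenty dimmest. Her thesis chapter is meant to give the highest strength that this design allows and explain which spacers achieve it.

Question 1. Why is the usual analysis, taking the highest reading and contrasting bright with dim clones, unreliable?

It describes only survivors. Most near-optimal variants may die before forming colonies, even with weak translation, because transcription or RNA may be harmful. Motifs that aid survival can then fill both groups unnoticed.

Question 2. How should she check?

She should rebuild alongside suboptimal-spacer and promoterless libraries, matching DNA and competent cells and replicating assemblies. Library yield divided by control yield estimates survival, and a deficit beyond replicate scatter suggests selection. She should also sequence several dozen clones from each, comparing motif frequencies with the promoterless set and with 1/4^k for k bases at a fixed position.

Question 3. What could she conclude from low yield and an overrepresented motif?

Her highest reading would be only a lower bound on the maximum. The motif might rescue cells by reducing transcription, which she can test by fixing it in an otherwise random library. Evidence for such losses comes from one system, so her own controls must decide.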